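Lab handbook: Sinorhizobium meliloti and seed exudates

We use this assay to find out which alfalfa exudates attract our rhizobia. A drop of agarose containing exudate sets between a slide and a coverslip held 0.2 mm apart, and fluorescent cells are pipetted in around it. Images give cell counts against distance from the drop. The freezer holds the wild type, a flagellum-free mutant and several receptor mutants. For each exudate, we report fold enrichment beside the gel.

1. **Use swimmers as the baseline.** Run wild type against buffer agarose and, if available, a swimming receptor mutant unresponsive to the exudate against exudate agarose. Expect flagellum-free cells to leave an empty band, probably because loading leaves stagnant liquid around the gel. Swimmers cross 50 µm in seconds, whereas non-swimmers need nearly two hours. Dividing by their near-zero counts inflates enrichment.
2. **Measure from the gel boundary.** The first cells may lie farther out.
3. **Image at one fixed time, 15 to 30 minutes after loading.** Profiles evolve. Cover opposite sides of about four plugs to capture uneven loading.
4. **Count in bands no wider than 10 µm.** Wider bands hide narrow gaps.
5. **Divide each profile by its distant plateau, then test by swimming control.** This gives enrichment corrected for inoculum density.
6. **Check flagellum-free cells around buffer agarose.** The band was reported for E. coli in one chamber design, and its mechanism is untested. A loading gap should appear immediately, exclude cell-sized beads and admit swimmers. Record its width at half the plateau density.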